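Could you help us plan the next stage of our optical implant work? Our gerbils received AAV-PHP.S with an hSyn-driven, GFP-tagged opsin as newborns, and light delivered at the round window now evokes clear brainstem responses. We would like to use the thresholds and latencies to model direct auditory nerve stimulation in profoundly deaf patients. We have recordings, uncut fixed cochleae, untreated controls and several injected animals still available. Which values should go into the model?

Establish whether inner hair cells carry the opsin before fitting anything. Despite hSyn, most of them can be transduced after neonatal delivery, so light might be driving the nerve partly through cells your intended patients lack.

Decalcify the recorded cochleae and section them at 220 µm, perpendicular to the modiolus. This preserves a run of hair cells with its neurons in each turn, whereas thin axial sections sample too few to rule out expression. Label GFP, calretinin and parvalbumin, clear, and image by confocal microscopy. Count both populations, accepting hair cells as positive above mean non-neural background plus two standard deviations. For the model's excitable fraction, use positive neuron density divided by total neuron density in untreated controls.

If hair cells are labelled, ablate them with kanamycin in some remaining animals, confirm the loss histologically, and compare optical thresholds, amplitudes and latencies. Base the model on the ablated ears. Neurons may well dominate the response, with labelled hair cells mainly lengthening latency, but that expectation comes from limited adult evidence and needs checking in your animals.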